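Guide RNAs made from the U6 promoter stay mostly in the nucleus. The enzyme they direct, Cas13, therefore does little to cytoplasmic RNA, even when the guide sequences are good. A modified U1 cassette gets the guides exported and improves activity.

An NADPH sensor with a long internal linker likewise misses its workplace. It fluoresces in the cytosol, but fails to accumulate in organelles despite a suitable targeting peptide. A shorter linker restores delivery, for unknown reasons. In both cases, successful production conceals unsuccessful transport.

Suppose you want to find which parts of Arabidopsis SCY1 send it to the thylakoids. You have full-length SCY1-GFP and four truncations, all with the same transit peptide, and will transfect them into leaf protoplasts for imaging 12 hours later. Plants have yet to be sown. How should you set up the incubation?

The transit peptide, like the sensor's targeting peptide, is no guarantee of arrival. Your fusions can be stranded in the stroma as the guides are in the nucleus, making a sufficient sorting signal look defective. Here, however, the remedy lies in the incubation and needs no recloning. SCY1-GFP is imported in darkness but needs light to reach thylakoids, probably because insertion requires a stronger proton motive force.

1. Grow plants on a reversed 12-hour light, 12-hour dark cycle, so that they are in daytime overnight.
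2. Co-transfect an inner envelope marker, and split the washed cells in W5 between growth light and darkness for 12 hours at 22 °C.
3. Use dark plates to score envelope retention against release into the stroma.
4. Judge thylakoid delivery only on lit plates, expecting a chlorophyll correlation around 0.7 for full-length protein.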